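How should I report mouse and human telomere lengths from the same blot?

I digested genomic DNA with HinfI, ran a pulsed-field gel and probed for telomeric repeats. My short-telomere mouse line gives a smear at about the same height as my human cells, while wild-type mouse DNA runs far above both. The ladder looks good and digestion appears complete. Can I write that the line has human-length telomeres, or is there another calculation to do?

There is another calculation, and it will probably change your conclusion. HinfI sites are scarce in mouse subtelomeres, so the fragments carry some 10–15 kb of DNA besides the repeats. Human fragments carry just a few kilobases. Smears at the same height therefore imply considerably shorter mouse telomeres, and a footnote would leave your claim wrong.

You can measure the extra DNA by blotting. Run wild-type, intermediate and short samples of one mouse background together, equalizing the loads by fluorometry after digestion. Probe the denatured DNA and subtract background. With intensity ODᵢ at length Lᵢ, compute I = ΣODᵢ and M = I/Σ(ODᵢ/Lᵢ) for each lane. Because signal tracks repeat content, fitting M = S + kI gives the subtelomeric length as S. Report M − S, its uncertainty and M, alongside separately corrected human values.

If you lack a series, subtract about 10 kb and call it approximate. That figure comes from C57BL/6 material, so recalibrate for another strain. If little remains after subtraction, use nanopore sequencing.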